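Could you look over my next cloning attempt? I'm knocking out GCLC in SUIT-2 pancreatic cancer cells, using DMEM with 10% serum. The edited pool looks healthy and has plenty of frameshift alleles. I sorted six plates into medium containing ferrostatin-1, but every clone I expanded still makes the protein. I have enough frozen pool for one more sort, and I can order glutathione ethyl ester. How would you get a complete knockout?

I would change the medium first, because your nulls are probably dying once separated from the wild-type cells that help sustain them. Their death is largely apoptotic, so ferrostatin-1 is unlikely to be enough. I wouldn't rely on the ester either, as it can fail to replenish cellular glutathione.

For each 50 mL of medium, freshly dissolve 46 mg of ordinary reduced glutathione in water, and add it along with 91 µL of 55 mM β-mercaptoethanol. That gives you 3 mM and 100 µM, respectively. Don't drop the β-mercaptoethanol. With glutathione only, cells can look fine on day four and still produce virtually no colonies.

Thaw, sort and expand in this mixture. Feeding every two or three days is sensible, though untested. Save the tiny latecomers, and verify them by sequencing and western blot. Their glutathione should stay low even while they grow.

Other groups have had mixed outcomes, so check your clones with a 96-hour withdrawal. If BODIPY C11 oxidation increases and 10 µM vitamin E rescues them, include ferroptosis protection too.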